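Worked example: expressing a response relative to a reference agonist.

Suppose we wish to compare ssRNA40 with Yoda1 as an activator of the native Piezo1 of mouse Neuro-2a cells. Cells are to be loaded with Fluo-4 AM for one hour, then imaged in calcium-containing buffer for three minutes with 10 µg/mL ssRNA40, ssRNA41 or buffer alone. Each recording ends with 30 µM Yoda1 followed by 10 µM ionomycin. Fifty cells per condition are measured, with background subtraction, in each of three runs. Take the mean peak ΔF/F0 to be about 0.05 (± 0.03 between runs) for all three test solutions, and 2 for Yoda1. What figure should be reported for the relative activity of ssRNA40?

Dividing 0.05 by 2 gives 2.5%, but buffer alone earns the same figure. Taking the peak of a noisy trace yields a small positive value even without stimulation, so the buffer response must be subtracted. The calculation becomes (0.05 − 0.05)/(2 − 0.05), which is zero.

You might wonder whether Neuro-2a cells have too little native Piezo1 to reveal a weak agonist. For that to undermine the comparison, the reference response would need to be close to the noise. Here Yoda1 gives forty times the buffer signal in the same cells, so there is ample functional channel and dye response. A very small effect could escape detection, but one reaching a tenth of the Yoda1 response would be obvious.

Treating 0.03 as the standard deviation across three runs, the standard error of the difference from buffer is about 0.025. That gives a rough 95% interval of ±0.07, or 3 to 4% of the Yoda1 response.

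Report ssRNA40 at 10 µg/mL as having no detectable activity: 0% of the response to 30 µM Yoda1 after buffer correction, with an upper limit of roughly 4%, and indistinguishable from ssRNA41.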